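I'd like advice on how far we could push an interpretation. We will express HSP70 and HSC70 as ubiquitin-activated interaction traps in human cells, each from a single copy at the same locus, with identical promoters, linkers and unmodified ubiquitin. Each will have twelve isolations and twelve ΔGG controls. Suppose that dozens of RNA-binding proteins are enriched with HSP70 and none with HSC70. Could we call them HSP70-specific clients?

A reviewer's first objection would be integration-site effects, and your shared locus answers that.

The harder issue is that you would be arguing from absence, using a probe that can influence the fate of what it touches. If cells eliminate the probe's products for one bait only, everything found with the other will look exclusive. Using the same probe on both doesn't guarantee equal detection.

Your pair has just this asymmetry. With wild-type ubiquitin, HSP70 gives hundreds of partners and HSC70 gives almost none of any kind. The probable explanation, which hasn't been measured directly, is that chains extend from lysine 48 and deliver HSC70 conjugates to the proteasome. You would expect your proposed result even if both chaperones bound all those proteins equally, so it couldn't establish specificity.

Build both traps, and both ΔGG controls, with K48R ubiquitin. Check for ladders with the active baits, and require the HSC70 list to contain HOP, HIP and HSP90 before reading anything into its gaps. Normalize to recovered bait and repeat the experiment independently. Proteins that still favour HSP70 when both baits carry K48R, and that drop out with a substrate-binding mutant, are reasonable candidates for preferred clients.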